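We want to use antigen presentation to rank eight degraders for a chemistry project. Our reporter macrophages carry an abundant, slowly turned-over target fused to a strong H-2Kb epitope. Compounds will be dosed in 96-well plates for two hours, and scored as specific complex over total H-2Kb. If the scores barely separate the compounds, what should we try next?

**Best answer:** Unpack the score before changing doses. Its bottom half comes from the same treated cells as its top, and an internal reference can respond to treatment too. When one face of a mouse ear receives ultraviolet light, deep pigment on the shaded face falls, for unknown reasons, so comparing faces overstates the gain.

Your shaded face is total H-2Kb, except that it is liable to rise. The best compounds could get the biggest denominators, squeezing your ranking together.

Degrading a plentiful protein with a tight-binding epitope can put additional H-2Kb on the surface, probably by relieving a peptide shortage. That rests on one macrophage line, so plot your totals separately. Rank compounds on the specific signal, minus antigen-free background, relative to vehicle, and confirm target loss directly. Don't reject a compound for raising H-2Kb. Instead, stain H-2Db and run every compound on parental cells. Increased peptide supply should leave both unchanged, whereas a parental response points to an antigen-independent effect.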